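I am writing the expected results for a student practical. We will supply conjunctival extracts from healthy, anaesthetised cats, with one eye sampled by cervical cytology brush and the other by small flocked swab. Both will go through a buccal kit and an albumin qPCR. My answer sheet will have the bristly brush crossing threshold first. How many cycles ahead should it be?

Your answer sheet ranks two collectors by harshness. But an assay counts only material that has been touched, dislodged, carried away and rinsed free, and harshness contributes mainly to dislodging. A gentler collector can win on the rest.

Here it does, so students reporting the true order would be marked wrong. Expect the flocked swab to cross about 2.5 cycles earlier on average, which means five to six times more host DNA. Its small head probably suits the conjunctival sac, and its dense fibres may hold and release cells better.

Reverse the prediction, and randomise which eye gets which device. Have students subtract swab Ct from brush Ct within each cat and average across the class, because raw values overlap and an occasional pair will go the other way. At perfect efficiency, they can convert that average to a yield ratio by raising two to its power.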